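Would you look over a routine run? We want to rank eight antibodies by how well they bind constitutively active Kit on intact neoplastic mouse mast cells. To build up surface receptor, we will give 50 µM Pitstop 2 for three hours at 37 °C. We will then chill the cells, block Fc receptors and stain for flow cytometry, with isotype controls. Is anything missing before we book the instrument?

Your enrichment step assumes that the process you are stopping has just one way to happen. If it has two, the survivor can keep it going. Protein binding gives a tidy example: break one of the two contacts between an Alix fragment and its partner Gag, and they still stick together through the other.

In your cells, Pitstop 2 removes clathrin-mediated entry, but Kit probably continues inward through cholesterol-rich rafts. Worse, that path seems to end in faster degradation. You could have less antigen than you expect, and discard useful antibodies whose signals sink into the background.

Clathrin inhibition alone can cost you mature Kit within three hours, so plan to block both paths. Labs disagree about this, and the evidence for rescue is thin, so try it before booking. Add 1 µg/mL freshly prepared filipin at the same moment as the Pitstop 2, protect it from light, and leave both in throughout. Compare with vehicle and each drug singly, checking that membranes stay intact. Using an established Kit antibody, look for a surface outline by microscopy and blot the mature band near 160 kDa. Rank your antibodies once you see that outline with no loss of the band.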